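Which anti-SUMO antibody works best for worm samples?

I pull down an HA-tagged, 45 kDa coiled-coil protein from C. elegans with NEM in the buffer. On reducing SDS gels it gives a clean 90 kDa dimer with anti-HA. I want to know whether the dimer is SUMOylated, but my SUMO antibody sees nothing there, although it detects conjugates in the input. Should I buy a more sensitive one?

Break the dimer into monomers first. An SDS-resistant dimer can hide SUMO on a blot while leaving HA exposed. Incubate equal bead portions in reducing 2× SDS loading buffer, initially trying 5, 15, 30 and 60 minutes at 95°C, or cooler and longer if the protein degrades. Pick the mildest treatment that turns nearly all dimer into recovered monomer, then probe for HA and SUMO beside your usual preparation. Look for a shared band emerging around 60–65 kDa. Nobody knows how common this masking is, so verify any new band with SUMO protease.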